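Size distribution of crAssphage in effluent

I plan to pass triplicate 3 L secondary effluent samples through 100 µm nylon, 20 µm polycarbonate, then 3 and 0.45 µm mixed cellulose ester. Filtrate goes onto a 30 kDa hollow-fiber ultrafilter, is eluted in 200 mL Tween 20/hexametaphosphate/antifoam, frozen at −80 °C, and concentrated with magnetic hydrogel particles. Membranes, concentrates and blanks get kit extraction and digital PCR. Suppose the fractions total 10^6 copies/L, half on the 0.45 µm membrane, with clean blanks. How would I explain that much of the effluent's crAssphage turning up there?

Serial filtration works for sizing cells and suspended solids because they are retained mainly by sieving. It assumes that anything smaller than the pores passes, so I need to ask whether a phage roughly 0.1 µm across would.

Mixed cellulose ester contains nitrocellulose, binds protein strongly, and is used deliberately to adsorb viruses from wastewater. Acid or added magnesium improves capture, but effluent already contains divalent cations, and fouling from 3 L will narrow the pores further. Retaining half of the free phage is entirely plausible, and clean blanks cannot reveal it.

I also wonder about losses during ultrafiltration, freezing and bead capture. If that route recovered, say, a quarter as efficiently as membrane extraction, a true 20% membrane share would read as 50%. The total is therefore only what was recovered.

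My likeliest explanation is that much of the signal is free phage adsorbed to the membrane, with its share inflated by downstream losses. Some may be on particles or inside bacteria, but I could not assign half to a 0.45–3 µm size class. I would use track-etched polycarbonate for both fine cuts, pass its filtrate through cellulose ester to measure adsorption, and spike each fraction to measure recovery.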